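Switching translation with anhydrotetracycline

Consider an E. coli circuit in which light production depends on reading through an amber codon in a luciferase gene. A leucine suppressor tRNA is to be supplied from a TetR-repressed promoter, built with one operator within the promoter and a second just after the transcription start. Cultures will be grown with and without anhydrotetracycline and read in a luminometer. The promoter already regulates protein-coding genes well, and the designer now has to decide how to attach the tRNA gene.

Insert a self-cleaving hammerhead ribozyme between the second operator and the tRNA, positioned to cut immediately before the tRNA's first nucleotide. That operator is copied into RNA, so a direct fusion gives the tRNA a foreign 5′ extension. Although RNase P removes natural leaders, it cannot be relied on here. The extension can abolish suppression, leaving even induced cultures nearly dark. The ribozyme lets the transcript generate the correct end itself.

Build and test the cassette as follows.

1. Leave both operators where repression requires them.
2. Add the hammerhead after the transcribed operator. It tolerates extra RNA upstream.
3. Make its 5′ arm complementary to the first several bases of the tRNA.
4. Attach the mature tRNA exactly at the cleavage site. Any spacer or scar would remain on the product.
5. End with a processable 3′ trailer and a terminator.
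6. Measure light per optical density with and without the ribozyme, each induced and uninduced. Include a constitutive suppressor to verify the reporter and a catalytically dead ribozyme to learn whether recovery depends on cutting.

These controls matter because the evidence comes from a single lactate-responsive promoter and a single tRNA. Why host processing falls short is unknown, and substituting a native tRNA leader has not been tested. A promoter that adds no foreign leader may need no ribozyme.

Even an active tRNA may give a weak switch. To tighten it, put luciferase under TetR too, and replace increasing numbers of its leucine codons with amber. With release factor 1 present, begin with one to three and expect to lose about half the induced signal. Calculate leak reduction as the uninduced signal of a stop-free control divided by the variant's, and retention as the variant's induced signal divided by the control's. Use the fewest stops that make the off state dark enough.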